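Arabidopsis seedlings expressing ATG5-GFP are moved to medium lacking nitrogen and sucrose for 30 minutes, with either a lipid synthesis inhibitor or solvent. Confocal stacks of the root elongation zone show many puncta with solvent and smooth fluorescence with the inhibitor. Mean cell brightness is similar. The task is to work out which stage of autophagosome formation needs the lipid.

Every observation about puncta here depends on a brightness threshold. Suppose N membranes each carry m molecules. The bound amount is N × m, but puncta appear only when m exceeds a threshold T. Stalled growth can push m below T while N rises, erasing puncta even as binding increases.

We must therefore measure the product. Fractionate identically treated roots and calculate R = (pellet ATG5/PIP2;7 with inhibitor)/(pellet ATG5/PIP2;7 with solvent), where PIP2;7 marks membranes. Blot ATG8–PE separately. Given steady totals, R well below one supports impaired recruitment or retention. R at or above one, with reduced ATG8–PE, suggests a block after binding.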